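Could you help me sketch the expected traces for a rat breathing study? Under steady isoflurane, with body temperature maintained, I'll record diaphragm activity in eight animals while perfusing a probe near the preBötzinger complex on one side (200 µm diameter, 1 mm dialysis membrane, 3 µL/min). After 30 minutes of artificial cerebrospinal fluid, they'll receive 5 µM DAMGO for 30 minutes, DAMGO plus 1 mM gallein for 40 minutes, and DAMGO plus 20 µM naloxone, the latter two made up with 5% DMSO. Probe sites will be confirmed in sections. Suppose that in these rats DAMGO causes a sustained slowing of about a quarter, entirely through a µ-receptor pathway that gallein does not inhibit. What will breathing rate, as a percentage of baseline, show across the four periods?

The 5% DMSO arrives together with gallein, so a solvent effect on breathing could be mistaken for a gallein effect. However, only a fraction crosses this small membrane, and it is diluted further in tissue on just one side of a bilateral network. It is unlikely to mimic or hide a change as large as 25%. It is also present in both final periods, so it would not explain a recovery that begins with naloxone.

Sketch the four periods at roughly **100%, 75%, 75% and 100%**. The rate is flat during artificial cerebrospinal fluid, then falls gradually as DAMGO clears the tubing and diffuses into tissue, settling near 75%. It stays there throughout the 40 minutes with gallein, because DAMGO is still present and its pathway is unaffected. Naloxone at 20 µM should then outcompete DAMGO, returning the rate close to baseline over minutes to tens of minutes. That final recovery shows that the slowing was still opioid receptor-dependent and reversible when gallein failed to relieve it.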